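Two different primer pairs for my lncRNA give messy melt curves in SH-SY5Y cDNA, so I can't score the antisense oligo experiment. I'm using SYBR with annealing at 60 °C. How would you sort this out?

With two primer pairs failing, my best bet is that the lncRNA is too scarce in your cDNA, so primer dimers and off-target products take over. Genomic DNA comes next, followed by poor priming conditions or multiple isoforms.

Run one diagnostic plate with both pairs on untreated cDNA, a no-RT control, water and a positive control, such as a synthetic amplicon or RNA from an expressing tissue. Include a modestly expressed housekeeping gene such as TBP, then run the products on a 2 to 3% gel.

1. If the positive control is clean but your cells give raw Cqs above about 32, abundance is the problem. Check untreated controls from several unrelated SH-SY5Y RNA-seq datasets, and whether expression needs differentiation. Values consistently below about one part per million suggest little to silence, even if a knockdown has been published. That cutoff is rough, since scarce lncRNAs can be functional and poly(A) libraries miss some, so let your own cells decide. Reverse transcribe 1 µg of RNA with random hexamers or a gene-specific primer, since oligo(dT) misses non-polyadenylated transcripts. Keep undiluted cDNA to a tenth of the qPCR volume.

2. If the no-RT control gives product that water doesn't, you have genomic DNA. Treat with DNase and span an exon junction where possible.

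3. If water gives a low-melting peak, or the positive control is messy too, fix the priming. Try a 60 to 66 °C gradient with primers at 150 to 250 nM. If you redesign, use Primer-BLAST, aim for 80 to 150 bp and avoid repeats, which are common in lncRNAs.

4. If you get reproducible extra bands only with RT, sequence them, as they may be isoforms. A single correct band with a shouldered melt can simply be one product melting in stages.

Before scoring knockdown, look for 90 to 110% efficiency and untreated Cqs of about 30 or lower, leaving room to measure a drop. Keep the amplicon away from the oligo binding site, because carried-over oligo can interfere with RT and PCR.

If the transcript is present but scarce, move to a probe assay or digital PCR. If it's essentially absent, change the cell model before testing more oligos.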